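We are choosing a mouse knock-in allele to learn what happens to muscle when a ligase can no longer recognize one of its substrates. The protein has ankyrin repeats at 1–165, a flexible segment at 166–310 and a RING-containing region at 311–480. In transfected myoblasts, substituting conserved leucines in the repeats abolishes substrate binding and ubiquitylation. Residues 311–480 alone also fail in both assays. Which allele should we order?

Work backwards from what could produce those blots. As a rough model, write signal above background as S = E × B × C, where E is expression, B is substrate engagement and C is catalytic competence.

The leucine substitutions could lower B by removing an essential contact. They could also unfold the repeats, obstructing another binding site or lowering C. The short fragment could lower B through loss of either the repeats or the flexible segment. Thus both constructs can give S near zero even when the repeats are unnecessary.

To separate these explanations, remove all the repeats and nothing else. Express 166–480, match E to wild type, and assay binding and ubiquitylation separately, with vector and inactive RING controls.

If both persist, the repeats are dispensable under these conditions, and a leucine knock-in might simply report a damaged ligase. Map the remaining contact before ordering. If activity disappears, check alternative boundaries and self-ubiquitylation, then validate a surface substitution for the mouse. Overexpression can hide a contribution, so confirm either result in edited myoblasts.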